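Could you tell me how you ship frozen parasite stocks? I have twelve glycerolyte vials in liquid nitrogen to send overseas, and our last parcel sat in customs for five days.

I'd use a liquid nitrogen dry shipper rated for at least 14 days, with a specialist courier that handles customs. Dry ice also works for glycerolyte stocks, but an ordinary box may not survive a five-day delay. If that is your only option, use about 20 kg in a thick, vented box and book replenishment, including during customs holds.

Charge the shipper for at least 24 hours, pour off the free liquid, check its weight and add a temperature logger. Transfer the vials quickly into prechilled, cryogenic-rated secondary packaging with absorbent. If they were submerged, first leave them in vapor phase overnight so that trapped nitrogen escapes.

Plasmodium stocks normally travel as UN3373, Biological Substance, Category B, triple packed under IATA Packing Instruction 650. Have your trained shipping officer confirm this. Dry ice also needs UN1845 marking, its net weight and a Class 9 label.

Paperwork causes most delays, so have the recipient's broker approve the import permit, customs invoice and contents declaration, including the human blood, before dispatch. Settle any export authorization and transfer agreement too.

Ship on a Monday, avoiding holidays at either end, and have the vials returned to liquid nitrogen on arrival. Keep a backup of every line until it is growing there, or split the shipment if these are your only stocks.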